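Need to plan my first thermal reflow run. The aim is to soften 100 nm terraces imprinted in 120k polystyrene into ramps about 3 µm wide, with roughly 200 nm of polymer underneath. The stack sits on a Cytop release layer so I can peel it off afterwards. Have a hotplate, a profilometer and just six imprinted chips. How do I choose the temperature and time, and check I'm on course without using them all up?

I'd start at 140 °C and expect to need roughly 10 to 15 minutes. A viscosity near 10⁶ Pa s alone would suggest 45 to 60, but long polystyrene chains slip on smooth amorphous fluoropolymers, with a slip length b of about 300 nm. That speeds reflow by about 1 + 3b/h, where h is the base plus half the step, so four or five times for you. Your Cytop may differ and the time could be out by a factor of three, so calibrate on one chip in stages. Reflow stops on cooling and resumes on reheating, so the times simply add. If you can, cleave that chip into several test pieces.

Profile it first, then bake to cumulative times of 2, 5 and 15 minutes, going on to 45 if needed, cooling on a metal block and rescanning the same step each time. Use low stylus force and define width consistently, say as step height divided by maximum slope. Width grows as the fourth root of time, even with this slip, so the total time needed is the elapsed time multiplied by (3 µm / measured width)⁴. A 2.4 µm ramp at 5 minutes therefore needs about 12. Trust the later scans most, since the stylus broadens sharp steps. A small bump above the ramp and a dip below it are normal.

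The main risk is the Cytop. Polystyrene wets it poorly and can dewet from dust, scratches and edges, so check under a microscope after every bake and keep cleaved edges away from your pattern. Cytop also softens above about 108 °C, so calibrate on the real stack and watch for widths departing from the fourth-root rule. Try peeling the test piece too, as baking can change the release.

If the predicted time exceeds two hours, go to 150 °C, which is about five times faster. If it is under ten minutes, drop to 130 °C for better control. Should holes appear before the ramps are ready, changing temperature is unlikely to help much. Use a more wettable, water-soluble release layer such as poly(acrylic acid) and float the film off instead. Recalibrate if you do, since losing the slip will lengthen the bake.

Confirm the recipe with one uninterrupted bake on a second chip, leaving four. Cover the hotplate and always use the same spot, since 5 °C roughly doubles the rate.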